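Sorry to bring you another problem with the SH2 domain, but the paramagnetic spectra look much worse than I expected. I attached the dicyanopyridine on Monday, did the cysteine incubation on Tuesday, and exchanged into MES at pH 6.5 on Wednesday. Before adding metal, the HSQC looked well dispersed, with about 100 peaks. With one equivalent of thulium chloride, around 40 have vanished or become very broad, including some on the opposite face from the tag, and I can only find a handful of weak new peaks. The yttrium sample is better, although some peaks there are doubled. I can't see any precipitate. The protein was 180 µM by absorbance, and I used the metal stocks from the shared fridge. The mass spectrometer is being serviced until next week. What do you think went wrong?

My best bet is incomplete tag assembly, leaving thulium free to bind surface carboxylates. That would explain the distant broadening, the few weak shifted peaks and the doubling with yttrium. In order of likelihood, I'd consider these:

1. The cysteine reaction didn't finish. Check Tuesday's recipe, since dilute cysteine or low salt can leave one or both nitriles unreacted, even overnight. Strip the metal with EDTA and repeat with 0.5 M fresh cysteine, 300 mM NaCl and 10 mM TCEP in 50 mM Tris-HCl, readjusted to pH 7.5, for 30 minutes at room temperature. Desalt thoroughly afterwards.
2. You added the wrong amount of metal. Even one true equivalent can broaden signals with this tag. The tag also absorbs at 280 nm, inflating the protein concentration, and shared stocks can be off. Use a Bradford and fresh stocks, then titrate in steps of 0.2 equivalents, stopping at about 0.6, or sooner if shifted peaks stop growing.
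3. Metal is bridging two tagged proteins. Try 50 µM protein, which should sharpen the lines.

The quickest test is to add another 0.3 equivalents of yttrium to the yttrium sample, using only a portion because it may precipitate. If the doubled peaks merge into one set, it was underloaded. An unchanged ratio suggests mixed tag species, while a change on dilution suggests bridging.

Also add EDTA to the thulium sample in steps of 0.1 equivalents. If distant peaks return while shifted ones persist, loosely bound metal caused the broadening.

Save some of the current batch for next week's mass spectrum, where complete assembly adds 208 Da to the dicyanopyridine adduct and half assembly adds 104. If fully assembled protein still misbehaves, switch to a preloaded cyclen tag.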